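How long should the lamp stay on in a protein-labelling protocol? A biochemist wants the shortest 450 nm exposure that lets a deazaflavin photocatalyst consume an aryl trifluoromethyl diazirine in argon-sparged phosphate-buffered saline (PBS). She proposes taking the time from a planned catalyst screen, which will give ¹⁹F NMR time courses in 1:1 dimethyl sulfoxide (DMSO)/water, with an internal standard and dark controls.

Set the exposure from a time course measured in PBS. The reason follows from what the spectra count.

The diazirine integral divided by the standard's integral, R, is proportional to the diazirine remaining. Conversion at time t is therefore X(t) = 1 − R(t)/R(dark).

That conversion accumulates according to how much catalyst survives and how fast it works, and both can depend on the medium. The dark control undergoes no photochemistry, so dividing by it cannot cancel either dependence. The curve therefore belongs to the solvent in which it was recorded.

For one deazaflavin with such a diazirine, X reaches 1 in around 5 minutes in PBS and is still just below 1 at 15 minutes in DMSO/water. Should hers share that behaviour, she would illuminate her protein several times longer than necessary.

She should add 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO to 1 mL of PBS, sparge with argon for 10 minutes, and measure X at 1, 2, 5 and 15 minutes. The earliest time giving full conversion is the one to take into her protein experiment.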